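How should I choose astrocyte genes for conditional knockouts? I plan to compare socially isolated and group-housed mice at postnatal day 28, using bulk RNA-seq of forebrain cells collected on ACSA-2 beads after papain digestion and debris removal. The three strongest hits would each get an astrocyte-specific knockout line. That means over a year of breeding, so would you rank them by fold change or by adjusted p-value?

Neither ranking tells you which cells made the RNA. Limited data suggest that eluates from myelinating mouse forebrain can be roughly one-third O4-positive, so a top hit could reflect unequal oligodendroglial contamination.

Before sequencing, stain a trial eluate from each housing condition and count live, nucleated O4-positive singlets. If they are plentiful or differ between conditions, remove them with anti-O4 beads and run ACSA-2 selection on the flow-through. That clears most O4 signal, yet myelin genes can still top the list. Breed no knockout for such a gene until you have located its transcript inside astrocytes.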